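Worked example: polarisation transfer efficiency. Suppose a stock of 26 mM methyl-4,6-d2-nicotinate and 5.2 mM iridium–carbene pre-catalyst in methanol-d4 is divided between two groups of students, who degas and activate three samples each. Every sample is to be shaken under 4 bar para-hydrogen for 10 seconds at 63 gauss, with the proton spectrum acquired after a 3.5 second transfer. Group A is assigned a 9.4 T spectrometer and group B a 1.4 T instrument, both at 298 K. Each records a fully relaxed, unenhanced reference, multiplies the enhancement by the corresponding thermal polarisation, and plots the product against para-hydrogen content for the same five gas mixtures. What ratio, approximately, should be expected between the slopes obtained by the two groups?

The ratio should be approximately 1.

The hyperpolarisation is created during shaking, when para-hydrogen and substrate bind reversibly to iridium and spin order passes between them. Its size depends on the sample composition, exchange rates, gas pressure, para-hydrogen content, shaking time and the 63 gauss transfer field. The two groups share all of these.

The spectrometer field does affect the enhancement, because it sets the size of the reference signal. Thermal proton polarisation at 298 K is about 3.2 × 10⁻⁵ at 9.4 T and 4.8 × 10⁻⁶ at 1.4 T. An illustrative polarisation of 5% would therefore appear as an enhancement of roughly 1,600 for group A and 10,000 for group B. Multiplying each enhancement by its own thermal polarisation removes this factor of 6.7 and returns 5% in both cases. Differences in probe sensitivity also cancel, since each group measures its enhanced and reference spectra on the same instrument.

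Could the detecting magnet still influence the result through relaxation on the way in? For that to matter, a substantial and different fraction of the polarisation would have to be lost in the two transfers. Both last only 3.5 seconds, much of it spent in weak fields outside the magnet, and the deuteration of this substrate lengthens the relaxation times of its remaining ring protons. As a rough illustration, effective relaxation times of 15 and 20 seconds would leave 79% and 84% of the polarisation, a difference of only about 6%. That is comparable to the scatter expected from shaking by hand.

Both groups should thus obtain approximately straight lines that fall to essentially zero at 25% para-hydrogen and have the same slope within experimental error.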